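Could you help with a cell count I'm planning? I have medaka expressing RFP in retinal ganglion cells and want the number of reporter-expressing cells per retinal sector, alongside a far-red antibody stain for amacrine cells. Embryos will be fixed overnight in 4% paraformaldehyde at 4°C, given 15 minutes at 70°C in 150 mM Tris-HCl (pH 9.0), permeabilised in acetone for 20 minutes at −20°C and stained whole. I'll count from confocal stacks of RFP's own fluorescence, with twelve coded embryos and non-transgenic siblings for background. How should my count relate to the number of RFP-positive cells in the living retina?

If this count came out wrong despite clean controls, the likeliest direction would be downward. Non-transgenic siblings reveal background, and the amacrine stain demonstrates antibody access, but neither shows whether RFP fluorescence was lost during processing.

Heating is the obvious candidate, since an unfolded fluorescent protein goes dark. However, the common RFPs have very stable beta barrels, and 15 minutes at 70°C is mild compared with the near-boiling retrieval that usually destroys their signal. They also tolerate mildly alkaline conditions, and Tris set to pH 9 at room temperature falls to roughly pH 8 when hot. Cold acetone can dim fluorescence, but the protein has already been crosslinked in place and is rehydrated before imaging. Moreover, counting requires only that each cell remain distinguishable from background. A cell ten times brighter than the detection threshold would still be counted after losing half its signal. Only severe quenching, or a large population of barely detectable cells, would change the total much. Some newly differentiated cells may be that dim, but most expressing ganglion cells should not be.

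The other unseen loss is optical. Eye pigment and tissue depth can hide cells in some sectors, and closely packed somata can merge if the reporter is cytoplasmic. This would matter if parts of the ganglion cell layer were unresolved, but that is usually evident in the stacks and can be limited by imaging through the lens side or dissecting the eyes.

The count should therefore closely match the number of RFP-positive cells in the living retina at fixation, with at most a small shortfall among the faintest cells in well-imaged sectors. The protocol can be used as planned, counting native RFP in three dimensions without a correction for heating or an anti-RFP antibody.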